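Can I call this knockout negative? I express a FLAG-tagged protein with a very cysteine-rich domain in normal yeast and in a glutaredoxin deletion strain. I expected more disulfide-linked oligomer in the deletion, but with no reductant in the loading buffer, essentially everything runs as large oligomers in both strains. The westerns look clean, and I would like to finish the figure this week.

Not yet. Your control is already all oligomer, so extra crosslinks have no way to show. Try breaking only some of them, which should free loosely attached subunits first. Lyse with N-ethylmaleimide, then run the strains in adjacent lanes at, say, 0, 1, 4, 10 and 30% β-mercaptoethanol, with equal protein, incubation and heating. Those doses are guesses, but do go high, because standard "fully reducing" buffer may only partly dissociate your protein. Find a dose giving both monomer and oligomer in the control, compare oligomer as a share of total signal there, and confirm any difference in reductant resistance with fresh cultures.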